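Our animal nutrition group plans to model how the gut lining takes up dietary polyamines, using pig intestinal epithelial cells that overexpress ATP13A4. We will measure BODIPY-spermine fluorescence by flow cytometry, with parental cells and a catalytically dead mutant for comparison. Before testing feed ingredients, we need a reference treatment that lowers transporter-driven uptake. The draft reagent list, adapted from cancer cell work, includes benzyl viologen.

Reference samples will receive 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, for 30 minutes before labeling, because it competes with polyamines for uptake. Benzyl viologen could leave us without a working reference, since it can curb native uptake in one cell type yet have no effect on ATP13A4 overexpressers of another. We will score inhibition as the proportional decrease in wild-type minus mutant fluorescence relative to vehicle. With only one overexpression background behind this choice, we will first check both compounds for inhibition and toxicity in the pig cells.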